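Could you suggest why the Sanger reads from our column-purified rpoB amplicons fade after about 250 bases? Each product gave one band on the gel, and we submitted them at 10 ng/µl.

My best bet is too much template, which exhausts the reagents on short fragments. Although 10 ng/µl suits many services, it can be excessive for short amplicons. Check the raw traces, since overload starts very strong and slopes away. Aim for 1 to 2 ng per 100 bases per reaction.

If the signal is weak throughout, suspect too little DNA or salt and ethanol carryover. NanoDrop can overestimate at this concentration, so check by Qubit, and repurify with an extra wash, a dry spin and elution in water.

An abrupt drop at one position suggests secondary structure, especially in GC-rich rpoB. Request the difficult-template protocol.

Resubmit one product neat, diluted threefold and repurified to compare. If none improves, ask the facility to check its control, and sequence from both ends.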